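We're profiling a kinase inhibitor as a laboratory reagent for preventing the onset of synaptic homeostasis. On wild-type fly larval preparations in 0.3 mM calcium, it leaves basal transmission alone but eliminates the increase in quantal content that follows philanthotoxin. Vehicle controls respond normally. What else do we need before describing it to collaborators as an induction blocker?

That label could misdescribe a compound that merely prevents expression in low calcium. Genetic disruptions can behave this way, though your inhibitor needs its own test. Compare inhibitor and vehicle, each with and without philanthotoxin, under voltage clamp at 1.5 mM calcium, leaving magnesium alone. Obtain quantal content by dividing mean evoked by mean miniature current. Next, incubate with toxin at 0.3 mM and record immediately upon raising calcium to 1.5 mM, keeping the inhibitor present. Full compensation argues against blocked induction. Continued failure shows a block without identifying its stage.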